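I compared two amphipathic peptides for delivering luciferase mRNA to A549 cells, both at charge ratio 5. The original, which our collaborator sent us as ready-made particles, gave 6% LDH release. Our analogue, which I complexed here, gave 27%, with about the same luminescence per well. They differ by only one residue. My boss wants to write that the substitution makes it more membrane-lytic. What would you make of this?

I wouldn't write that yet, because the comparison changes the residue, who made the particles and probably their age. One substitution can certainly increase lysis, but preparation could explain a gap this size, and similar luminescence doesn't settle it.

My first suspect is more free peptide in your preparation, especially if you used it fresh. Amphipathic peptide particles can become gentler over weeks at 4°C and still express well, perhaps because excess peptide joins the particles or sticks to the tube. That applies to WRAP5 in HeLa, so it needs checking for your system. Your collaborator's particles may also have been purified. Next is the true charge ratio, since weighing peptide without correcting for counterions and water, or counting charges differently, changes the dose. Buffer and mixing also affect size and toxicity.

Ask for their unformulated peptide, exact protocol, mixing date and storage conditions, then complex both peptides yourself on the same day, with the same mRNA and peptide stocks quantified the same way. Test charge ratios of 2, 5 and 10 at a fixed mRNA dose, alongside their ready-made particles. Include a dilution series of each peptide alone, vehicle and a full-lysis control, and run it three times independently. Refrigerate some of both preparations for a month, then compare LDH and luminescence with fresh ones on one plate.

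If your fresh preparation of the original also gives around 27%, formulation or age explains the gap. If the free analogue releases LDH at consistently lower molar concentrations, with comparable purity, your boss has the claim. If they can't spare peptide, send them yours to formulate and store alongside theirs.

For now, you can write that the analogue preparation caused more LDH release at similar reporter expression.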